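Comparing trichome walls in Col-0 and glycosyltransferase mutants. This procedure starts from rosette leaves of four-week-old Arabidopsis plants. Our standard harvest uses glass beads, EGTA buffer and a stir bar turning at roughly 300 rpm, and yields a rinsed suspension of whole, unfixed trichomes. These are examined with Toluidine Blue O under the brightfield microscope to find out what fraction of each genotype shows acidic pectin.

1. Keep agitation method, speed and duration identical across genotypes, because handling affects dye uptake.
2. Combine 20 µL each of suspension and aqueous 0.02% (w/v) dye. Close the tube to prevent drying.
3. **Leave it for 60 minutes**, in darkness at room temperature. The five minutes that suffice after vortexing leave most stirred trichomes pale, so most positives can be missed. Undamaged cells probably let dye in more slowly.
4. Ahead of a large experiment, sample Col-0 and contrasting mutants at 5, 30, 60 and 120 minutes, and choose one time on the plateau for all. The hour has only qualitative support. Add a vortexed control to verify the dye.
5. Mount in water and record pink-purple, blue-green, mixed and faint/unstained trichomes as fractions of all those examined. Pink-purple indicates acidic pectin. Omitting pale cells or reading only broken ends risks measuring injury.
6. If many are still faint, incubate longer before blaming the mutation or EGTA. Cross-check with Ruthenium Red, since the release method does not visibly affect it.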